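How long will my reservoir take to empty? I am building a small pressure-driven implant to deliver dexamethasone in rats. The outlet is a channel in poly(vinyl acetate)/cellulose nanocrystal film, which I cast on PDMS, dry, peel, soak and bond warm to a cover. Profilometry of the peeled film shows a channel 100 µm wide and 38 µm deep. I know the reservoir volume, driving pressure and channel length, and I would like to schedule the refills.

Remake the channel about 50 µm wide, and heat-press the dried film on its mold at 90 °C for one hour before peeling. Unpressed channels lose half to three quarters of their depth during soaking and bonding, and halving yours cuts predicted flow about sevenfold. Even pressed 100 µm channels can collapse once implanted. Section a bonded device for its height h and width w, estimate flow as Q ≈ ΔPwh³(1 − 0.63h/w)/(12μL), using pressure ΔP, viscosity μ and length L, and divide reservoir volume by Q. Evidence in animals is thin, so verify delivery.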